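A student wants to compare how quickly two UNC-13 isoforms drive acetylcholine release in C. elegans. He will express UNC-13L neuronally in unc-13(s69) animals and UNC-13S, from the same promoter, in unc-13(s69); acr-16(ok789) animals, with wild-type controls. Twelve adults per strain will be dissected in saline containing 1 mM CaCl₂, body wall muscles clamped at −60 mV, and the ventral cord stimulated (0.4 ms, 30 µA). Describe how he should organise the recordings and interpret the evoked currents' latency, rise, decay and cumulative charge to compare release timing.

The current your student records is the time course of release convolved with the muscle's response to each vesicle, so the comparison needs that response to be the same in both strains. Here it differs. Body wall muscle has fast, rapidly desensitising ACR-16 receptors and slower levamisole-sensitive receptors. ACR-16 normally carries roughly 80% of the evoked peak, and only his UNC-13S strain lacks it.

As rough figures, ACR-16-dominated currents decay over several milliseconds, whereas the remaining levamisole receptor current can last ten to a few tens of milliseconds. The isoform differences he is seeking are probably a millisecond or so in onset and several to tens of milliseconds in duration. The receptor effect is therefore comparable in size and points in the expected direction. Even with identical release, the UNC-13S strain would show a much smaller peak, slower decay, slower charge accumulation and probably a slower rise. Latency is less affected, but a current one fifth the size crosses a detection threshold later. Wild-type controls and peak normalisation cannot separate these causes. Deconvolution using each strain's miniature currents would help, but those events are small and hard to measure without ACR-16.

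He should match the receptor backgrounds before recording, most simply by putting both transgenes in unc-13(s69) with acr-16 intact, alongside wild-type and unrescued controls. Alternatively, he can put both in the double mutant and use acr-16 alone as the reference. With calcium, electrode placement and series resistance matched, he should measure stimulus-to-onset latency, 10–90% rise, decay and time to half of the total charge, checking that cholinergic miniature currents have the same shape. A later, slower UNC-13S response would then indicate slower release. With the present strains it will probably look slower, but he cannot attribute that to the isoform.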